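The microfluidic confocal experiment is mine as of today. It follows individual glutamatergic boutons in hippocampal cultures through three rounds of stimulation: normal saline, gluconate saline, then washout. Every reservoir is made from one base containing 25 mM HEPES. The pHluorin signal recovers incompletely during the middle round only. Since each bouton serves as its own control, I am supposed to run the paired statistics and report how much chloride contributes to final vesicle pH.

Every low-chloride round fills the new vesicles with gluconate plus 25 mM HEPES. With little chloride, the pump seems to deliver only a limited proton load, so that trapped buffer can decide where pH stops. Pairing removes differences between boutons, but it leaves this problem intact. A buffer-dependent plateau would also be absent after washout.

I need more reservoirs before I need statistics. I will feed the chip chloride, gluconate and non-buffering methanesulfonate, each made with 5 and with 25 mM HEPES, varying the order and switching just before acquisition. Each response gets scaled between its own baseline and end-of-train value, then fitted with an exponential whose floor can vary.

For speed, I will switch to MES saline at pH 5.25 straight after the train and fit the acid-protected decay at about five frames per second. An unstimulated run will reveal background and whether the chip exchanges fast enough.

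Support for this explanation is narrow, so these runs must decide. If lower HEPES or methanesulfonate removes the floor while slowing remains, I will report slowing as the effect of chloride removal.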